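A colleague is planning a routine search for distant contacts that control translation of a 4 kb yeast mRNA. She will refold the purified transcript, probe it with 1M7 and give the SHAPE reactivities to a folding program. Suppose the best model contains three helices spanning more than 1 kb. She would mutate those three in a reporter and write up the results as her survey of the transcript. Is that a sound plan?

Most people would start with that model and add its suboptimal structures for coverage. In refolded, protein-free plant viral RNA, however, both miss some functional long-range pairings. Some of these pairings are largely unformed in the sample, so the reactivities steer the program away from them. For a yeast mRNA, treat such omissions as possible, though not established.

The precaution costs one more run. She should fold the transcript with restraints (slope 2.6, intercept −0.8 kcal/mol) and without them, leaving pairing distance unlimited and all other settings the same. Expect partial recovery at best, with an unknown share of false leads. Her three original helices stay on the list, since restraints can reveal pairings that thermodynamics alone overlooks. A reactive strand, or one assigned a different partner, can lower a candidate's priority but should not remove it.

I recommend that she combine the distant helices from both optimal structures and build three reporters for each: one disrupting either strand and one combining the changes to restore pairing. She should report as functional the contacts whose disruption alters translation and whose restoration rescues it.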